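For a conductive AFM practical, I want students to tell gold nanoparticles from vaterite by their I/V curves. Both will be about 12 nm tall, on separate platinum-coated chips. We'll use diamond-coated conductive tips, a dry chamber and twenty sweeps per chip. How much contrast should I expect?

The exercise relies on an insulator reading as zero with a conductor just beneath it. Whenever a background signal can reach the detector regardless of the specimen, very different specimens can look alike.

Your background would be leakage between tip and platinum. Although 12 nm is much too far for tunnelling, unexplained current can persist to around 20 nm, and the students might conclude that vaterite conducts. Experience varies between laboratories, so you could get anything from sharp contrast to almost none.

The curves identify the particle only above your own instrument's cutoff, so find it before the class. Prepare both materials in heights from a few nanometres to well over 20 nm, and vacuum-dry them overnight. Using the class's chips, tips and settings, plot dI/dV near zero bias against measured contact height. Then give the students particles taller than the point where vaterite reaches the noise while gold remains high.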